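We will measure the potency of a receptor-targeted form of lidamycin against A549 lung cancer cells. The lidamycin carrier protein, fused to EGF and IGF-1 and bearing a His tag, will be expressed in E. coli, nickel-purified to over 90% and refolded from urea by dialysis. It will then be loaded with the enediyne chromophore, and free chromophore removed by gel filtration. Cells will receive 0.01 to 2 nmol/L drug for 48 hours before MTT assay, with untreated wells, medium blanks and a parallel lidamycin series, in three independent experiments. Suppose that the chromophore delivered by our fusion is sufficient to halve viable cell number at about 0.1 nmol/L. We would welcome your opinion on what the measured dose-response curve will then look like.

You should see a falling sigmoidal curve with an IC50 near 0.1 nmol/L. The MTT signal should be close to untreated values at 0.01 nmol/L and approach a low plateau by 2 nmol/L.

The refolded carrier is very unlikely to add appreciable killing. Lidamycin's cytotoxicity comes from its DNA-cleaving enediyne, and even your top dose supplies only tens of nanograms of protein per millilitre, as a rough estimate. Bacterial contaminants will be lower still, and dialysis, gel filtration and dilution leave negligible urea. At these concentrations the EGF and IGF-1 portions would, if anything, mildly favour growth. The curve will therefore reflect delivered chromophore and can be compared directly with the lidamycin series.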